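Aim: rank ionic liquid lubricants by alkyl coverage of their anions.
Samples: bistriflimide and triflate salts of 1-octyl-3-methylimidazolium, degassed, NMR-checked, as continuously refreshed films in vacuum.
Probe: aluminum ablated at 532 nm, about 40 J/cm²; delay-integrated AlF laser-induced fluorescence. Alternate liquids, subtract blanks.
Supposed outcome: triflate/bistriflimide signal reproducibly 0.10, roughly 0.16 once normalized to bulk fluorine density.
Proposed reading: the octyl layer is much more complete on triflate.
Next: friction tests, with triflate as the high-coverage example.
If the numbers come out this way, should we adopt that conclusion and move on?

Dividing by bulk fluorine density accounts for triflate bringing fewer fluorines, and it leaves about a sixfold deficit. To turn that into octyl coverage, you need the aluminum to react only with exposed fluorine, and to make detectable AlF about equally well from either anion.

The sample handling gives me little concern. Degassing, NMR and continuous refreshment make contamination or accumulated damage unlikely, while alternating liquids and subtracting blanks deal with drift and background. Integrating over delay also reduces sensitivity to differing arrival times. I would believe the ratio.

The difficulty is what hits the film. At about 40 J/cm², aluminum ablation produces a plasma, with ions that can carry tens to hundreds of electronvolts alongside slower neutral atoms. Nothing you describe filters those out. An octyl layer is only about a nanometer thick, so the faster projectiles could pass through it and break up anions underneath. AlF would then partly report how readily each anion gives up fluorine and how easily the product escapes. Both anions carry CF3 groups, but that does not guarantee equal yields under such impacts, and any difference would reproduce perfectly well and survive your normalization.

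Your ordering could still be right, since the smaller triflate anion plausibly lets the chains pack more densely. But a slight coverage difference combined with a large chemical one could give the same 0.16, and the friction tests could not separate them, because changing the anion also changes viscosity and reactions at the contact.

So I would hold off on that conclusion and first compare the two liquids by angle-resolved XPS, looking at alkyl carbon enrichment and anion attenuation toward grazing emission. That comparison does not depend on AlF chemistry. If triflate shows a substantially stronger alkyl overlayer, take it into the friction tests as your high-coverage example. If the two look similar, or the order reverses, drop that label and treat the ratio as a difference in AlF yield that does not rank coverage.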